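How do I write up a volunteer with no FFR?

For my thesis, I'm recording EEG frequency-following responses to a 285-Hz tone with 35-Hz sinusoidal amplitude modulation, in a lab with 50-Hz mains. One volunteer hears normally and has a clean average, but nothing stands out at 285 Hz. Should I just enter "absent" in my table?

Check 320 Hz first. Your tone has sidebands at 285 ± 35 Hz, and some normal listeners show their FFR at a sideband with no detectable carrier peak. Ignore the lower one, since 250 Hz is a mains harmonic.

Rescore all your volunteers at both 285 and 320 Hz, dividing each power by the average of 20 adjacent noise-only bins. Either ratio exceeding 4.05 counts as an FFR, and that threshold already corrects for two tests. If both fall short, enter "not detected," which is no diagnosis of impairment.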